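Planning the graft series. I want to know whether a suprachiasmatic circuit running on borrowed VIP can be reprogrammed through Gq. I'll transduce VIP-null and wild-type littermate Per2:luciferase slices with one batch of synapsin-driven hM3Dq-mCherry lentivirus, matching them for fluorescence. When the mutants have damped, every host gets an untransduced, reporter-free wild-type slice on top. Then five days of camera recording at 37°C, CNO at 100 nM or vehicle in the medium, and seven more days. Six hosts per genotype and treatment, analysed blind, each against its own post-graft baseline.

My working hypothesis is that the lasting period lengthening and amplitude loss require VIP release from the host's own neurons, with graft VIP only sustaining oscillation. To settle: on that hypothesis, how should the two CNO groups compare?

Consider what a VIP-null host neuron experiences. It has drifted out of step with its neighbours but retains VPAC2 receptors, so rhythmic VIP from the graft pulls it back into synchrony over several days. When CNO arrives, its Gq signalling and calcium rise, but it has no VIP to release. The graft lacks the designer receptor and carries on much as before. A wild-type host neuron gets the same Gq drive plus altered VIP release from its stimulated neighbours, which is the ingredient your hypothesis requires.

Could the graft hold the wild-type host to its old period and hide the effect? It would have to override an intact, directly stimulated network through diffusible signals alone. Rescuing a damped slice is much easier than that, so I would expect some attenuation at most.

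The mutants may also still be gaining amplitude during the five-day baseline. That could offset a small loss, but your vehicle-treated mutants will show the same drift and let you account for it.

On your hypothesis, CNO-treated wild-type hosts should show sustained period lengthening and reduced amplitude relative to baseline and vehicle. CNO-treated VIP-null hosts should keep their graft-supported rhythm and resemble their vehicle controls, perhaps after a brief disturbance. The test is that genotype-by-treatment interaction, and equal changes in both genotypes would count against you. Since CNO stays in for all seven days, add a thorough washout afterwards if you want “lasting” to mean outlasting the drug.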